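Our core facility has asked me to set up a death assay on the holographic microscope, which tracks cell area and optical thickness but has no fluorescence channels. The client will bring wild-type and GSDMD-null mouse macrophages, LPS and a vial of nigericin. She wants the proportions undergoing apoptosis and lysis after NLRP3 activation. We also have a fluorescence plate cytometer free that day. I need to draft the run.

Everything this microscope reports depends on shape, so my biggest decision is the stimulus. At 20 µM, nigericin can give GSDMD-null cells a swollen, necrotic appearance despite strong apoptotic caspase cleavage. An osmotic effect is the likely explanation, though unproven. I could measure every cell accurately and still name the wrong dominant pathway. I'll use 5 mM ATP, which should let the null cells shrink into apoptotic bodies while wild-type cells swell. Not every lab sees this difference, so our first session will include both triggers.

First, I'll seed matched plates for the two instruments and prime them with LPS at 100 ng/mL for three hours. Each needs NLRP3-inhibited wells that will receive ATP, since ATP produces receptor-driven blebs that I mustn't mistake for death.

Second, one hour into priming, I'll add fluorogenic DEVD substrate to report caspase-3/7, plus propidium iodide (PI) at 0.1 µg/mL.

Third, I'll take baselines, add ATP, and acquire on both instruments straight away and at intervals of a few minutes. Some wells will run beyond two hours to catch secondary necrosis.

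Fourth, I'll divide the cytometer's positive counts by the count in a detergent-permeabilized well of matching genotype and density. Pyroptotic cells cleave DEVD too, so the information lies in the order of the curves. I expect DEVD about an hour ahead of PI in null cells, and overlapping curves in wild type. Slow substrate entry could shorten that lead.

Finally, I'll score fragmentation with shrinkage as apoptotic, whatever happens afterward, and swelling as lytic, provided the timing agrees. Disagreements get reported as ambiguous. Separate plates support only a population comparison. If the cytometer can track cells, I'll also calculate PI onset minus DEVD onset, judging it against the wild-type spread because no validated cutoff exists. Blots for cleaved caspase-3 and caspase-8 can help resolve doubts, and her nigericin is still fine for those.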